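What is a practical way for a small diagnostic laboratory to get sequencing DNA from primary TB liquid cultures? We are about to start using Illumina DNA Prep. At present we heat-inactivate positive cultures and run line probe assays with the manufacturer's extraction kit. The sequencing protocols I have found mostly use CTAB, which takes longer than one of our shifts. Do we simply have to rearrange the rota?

Probably not, if your kit is GenoLyse. People dismiss it because it denatures DNA and transposases need a double-stranded substrate. Nevertheless, once purified, its extracts can give mapping and depth similar to CTAB. Why enough usable DNA remains is unsettled.

Wash the inactivated cells in saline and treat them with DNase. Follow the kit, but heat at 95°C for ten minutes, then centrifuge for ten minutes at 21,000 × g. To 190 µL of supernatant, add 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. Leave it at −20°C for an hour and spin for ten minutes at 4°C. Rinse with 70% ethanol, dry, redissolve in 20 µL of water, and purify with an equal volume of AMPure XP beads.

Other reagents need their own testing. Xpert buffer, for example, fails even with impressive yields. A mycobacterial PCR of about 600 bp can expose this, although a band does not guarantee a library. Failure rates are not established, so sequence some of your own cultures, including weak ones, before switching.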